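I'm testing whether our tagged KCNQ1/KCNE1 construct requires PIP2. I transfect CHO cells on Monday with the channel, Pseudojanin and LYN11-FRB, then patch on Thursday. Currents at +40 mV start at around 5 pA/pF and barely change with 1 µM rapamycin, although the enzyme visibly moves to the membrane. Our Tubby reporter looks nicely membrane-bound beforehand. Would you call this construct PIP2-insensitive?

Your starting 5 pA/pF is tiny for this channel. Pseudojanin needs no rapamycin to be active, and may already have shut most of the current down, even with Tubby still at the membrane.

Transfect active and phosphatase-dead versions side by side, each with anchor. Without rapamycin, measure 10–25 fluorescent cells apiece, two minutes into whole-cell recording, keeping the near-empty traces. Calculate 1 − (mean active density / mean dead density). Reports are mixed, so let this check decide. A value near one points to strong PIP2 dependence that your before-and-after comparison missed.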